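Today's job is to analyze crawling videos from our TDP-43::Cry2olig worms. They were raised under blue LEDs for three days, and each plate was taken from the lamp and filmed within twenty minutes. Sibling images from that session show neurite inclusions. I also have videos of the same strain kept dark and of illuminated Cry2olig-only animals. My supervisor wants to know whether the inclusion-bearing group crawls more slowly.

Can I trust the label "inclusion-bearing"? I would doubt it after a night in darkness, because even inclusions that look immobile by photobleaching can disperse in roughly half a day, leaving chiefly nuclear fluorescence. Labs disagree on this, so a delayed assay would need its own count of inclusions over time.

Here, filming came within twenty minutes of the lamp, and the sibling images supply the check. There was no long dark interval, so I'll do the normal analysis.

I'll mask the group names, track every video with identical settings, and remove collisions and broken tracks by one rule. Then I'll calculate mean speed per worm, summarize by plate, and estimate group differences with confidence intervals, using plates as replicates.

My main comparison is illuminated versus dark animals of the fusion strain, since that protein hampers crawling even without induction. The illuminated Cry2olig-only group will show how worms move with just the light and the tag. I can report any slowing as measured while inclusions were present.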